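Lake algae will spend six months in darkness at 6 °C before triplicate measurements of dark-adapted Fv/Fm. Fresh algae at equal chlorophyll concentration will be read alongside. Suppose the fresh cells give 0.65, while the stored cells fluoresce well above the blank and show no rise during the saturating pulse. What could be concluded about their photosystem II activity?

Model answer: A faulty instrument or insufficient material is excluded by the matched fresh cells and the strong baseline signal.

A test of potential is being used to judge performance, which usually risks optimism, because a prerequisite can outlast the process it supports. Stored algae can retain an Fv/Fm around 0.5 without measurable electron transport, so such a value needs a rapid light curve before it supports a claim of activity.

That error requires a surviving positive signal, and here there is none. Since Fm equals Fo, Fv/Fm is zero, and even the prerequisite is undetectable. The ordinary reading stands: report no detectable photosystem II photochemistry in the stored samples at the time of measurement.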